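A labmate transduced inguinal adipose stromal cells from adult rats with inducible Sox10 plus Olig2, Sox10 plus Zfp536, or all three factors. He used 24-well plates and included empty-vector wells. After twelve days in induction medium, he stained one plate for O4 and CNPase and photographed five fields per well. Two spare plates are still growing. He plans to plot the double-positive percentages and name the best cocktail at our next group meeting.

Every cocktail contains Sox10, yet no well contains Sox10 alone. In these cells, that factor is enough to induce O4 and proliferation while leaving them flat, vacuolated and incompletely converted. CNPase adds no assurance because, like O1, MBP and MOG, it is detectable before treatment. His double-positive count may mostly measure the response to Sox10. Day 12 is also too soon, since the first converted cells need three to four weeks.

The better marker is myelin-associated glycoprotein (MAG), which the starting cells lack and which appears unusually early during this conversion. The spare plates can give a preview, but the ranking needs a fresh run.

1. Set up the three cocktails beside vector-only and Sox10-only wells. Discard any ranking marker that either control expresses widely.
2. Sustain induction in serum-free medium with EGF, bFGF and PDGF-AA.
3. Fix parallel plates at about four and six weeks in 4% paraformaldehyde for ten minutes.
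4. Stain MAG and nuclei, permeabilizing if the antibody needs it. Keep O4 as supporting evidence in unpermeabilized sibling wells.
5. Set the MAG cutoff from vector-only wells and image entire wells, since five fields could miss the few colonies.
6. Count cells that combine MAG, a small soma and branches. Branching alone is insufficient because Olig2 can produce some with little MAG.
7. Rank by 100 × converted cells / intact nuclei against Sox10 alone. Give colony counts and the Sox10-positive fraction as well, because growth contributes to the percentage.

He should check the leader for endogenous Olig2 with untranslated-region primers, connexins 29 and 47, and ensheathment of multiple axons in coculture. Myelin protein zero and periaxin will help reveal Schwann cells, and two weeks without induction will test stability.

The supporting comparisons are qualitative and from one laboratory, so his own Sox10-only wells must show how large the O4 overcount is.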